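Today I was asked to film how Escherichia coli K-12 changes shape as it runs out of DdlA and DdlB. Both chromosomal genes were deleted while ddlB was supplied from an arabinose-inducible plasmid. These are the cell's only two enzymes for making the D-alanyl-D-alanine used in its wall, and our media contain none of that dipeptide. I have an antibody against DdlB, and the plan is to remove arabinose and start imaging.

Would it be worth curing the plasmid first? That matters when the only sign of essentiality is a deletion that was hard to recover, because skewed recombination or slow growth can conceal a viable null. Here the requirement is established independently. Without either ligase or an outside supply of their product, these cells cannot build a sound wall, so there is no healthy null to recover in our media.

I will remove arabinose as planned, film beside an induced control, follow the remaining DdlB by immunoblot, and describe the cells as depleted.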